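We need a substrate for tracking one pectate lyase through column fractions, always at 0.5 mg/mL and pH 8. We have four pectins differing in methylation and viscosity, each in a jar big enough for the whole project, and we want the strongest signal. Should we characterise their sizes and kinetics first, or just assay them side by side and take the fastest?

**Best answer:** Your candidates differ in several respects at once, so the winner may owe its lead to something other than its advertised property. With lyases, short chains may raise the rate and be mistaken for a methylation preference, and the order can change with concentration.

Both things could be true of your jars. They only mislead, though, if you explain why one wins or carry the ranking to other conditions. You want a large signal from the same jar at the same concentration, and a boost from short chains serves you as well as any other.

Assay all four at 0.5 mg/mL, subtract no-enzyme blanks, and use the one with the steepest initial slope at 235 nm.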